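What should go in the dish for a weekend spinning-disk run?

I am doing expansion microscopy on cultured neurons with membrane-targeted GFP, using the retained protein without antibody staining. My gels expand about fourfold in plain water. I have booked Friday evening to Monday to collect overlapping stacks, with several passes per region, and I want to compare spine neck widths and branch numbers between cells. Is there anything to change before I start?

Add 1% (w/w) EDTP to both your expansion water and the water in the imaging dish. That is 1 g per 99 g. Look for the name Quadrol, and don't pick up EDTA by mistake. Use it in every exchange, because a final plain-water rinse would start removing it.

Repeated passes bleach GFP, and a weekend at room temperature fades it even with the shutter closed. Cells recorded on Sunday could seem to have fewer thin branches. EDTP gives you more signal and makes it last longer, though you still need gentle exposures.

Measure the expansion factor in the supplemented water, since your neck widths depend on it. Stay at 1%, as larger amounts can alter dimensions.

The long-term benefit isn't well quantified, so try your schedule on spare gel pieces with and without it. EDTP is alkaline, so include a control adjusted to the same pH. Once they have equilibrated, take a baseline, and later divide ending by starting intensity after background subtraction. On Monday, retake your first stack as a check.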